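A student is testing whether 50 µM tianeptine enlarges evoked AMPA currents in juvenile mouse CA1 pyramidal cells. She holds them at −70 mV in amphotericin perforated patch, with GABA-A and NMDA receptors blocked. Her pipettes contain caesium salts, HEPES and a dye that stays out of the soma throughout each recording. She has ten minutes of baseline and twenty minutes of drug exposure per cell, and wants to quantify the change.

The patch stayed perforated, as the excluded dye confirms. Current equals driving force times conductance, and cellular polyamines limit the calcium-permeable part of that conductance. Rupturing the membrane can drain them, enlarging currents before a drug can, which is why whole-cell tests need 100 µM spermine. Amphotericin pores retain polyamines, so this baseline already reflects native block.

At fixed voltage, driving force cancels. She should keep her solution and divide the mean amplitude after 10–20 drug minutes by baseline, as usual. Laboratories disagree about enhancement, so she should check against vehicle.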